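An assay overlooks real activity when its signal has requirements that the activity lacks.

In fly ovaries, the genetic driver c587 silences genes in certain cells where its fluorescent marker cannot be seen. Fluorescence probably takes stronger activity than silencing, so a map drawn from the marker omits affected cells.

In immunology, some T cells kill tumour cells without measurably multiplying in response to them. Division possibly needs stimulation that the tumour scarcely supplies, so a screen for multiplication throws away useful killers.

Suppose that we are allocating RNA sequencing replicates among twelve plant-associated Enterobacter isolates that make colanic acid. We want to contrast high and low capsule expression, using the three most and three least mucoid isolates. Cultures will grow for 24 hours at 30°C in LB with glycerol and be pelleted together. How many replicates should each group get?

The groups themselves rest on an indirect sign, and replication cannot recover what that sign misses. Slime stands where fluorescence and multiplication stood, probably with polymer release as its added demand. Strong expressers could enter the low group and blur the contrast.

In E. coli K-12, mucoidy can mainly reflect shedding, the less mucoid strain may express far more, and cells with anchored capsule can resist pelleting. Treat these as suspicions in Enterobacter, and check before booking.

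1. Spin 1 ml of each culture at 3,300 × g for 10 minutes, and keep cloudy supernatants with their samples.
2. Measure wza by RT-qPCR against 16S rRNA at the intended harvest time.
3. Assign groups from those values, and choose replicate numbers from their variation between independent cultures.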